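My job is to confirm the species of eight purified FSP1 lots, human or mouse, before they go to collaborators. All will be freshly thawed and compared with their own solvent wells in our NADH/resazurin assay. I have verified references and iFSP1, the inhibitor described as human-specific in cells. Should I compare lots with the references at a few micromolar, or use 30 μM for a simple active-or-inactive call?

Differences in protein concentration needn't worry me much, since each lot is normalised to itself. What gives me pause is expecting an all-or-none answer from pure enzymes because cells give one. Selectivity can occupy just a band of concentrations, with both enzymes inhibited above it.

At 30 μM, my genuine mouse lots would lose most of their activity, and I might withhold or relabel them. For reasons still unclear, iFSP1 inhibits mouse FSP1 in this assay at an IC50 near 13 μM, versus 0.33 μM for human. That predicts about 30% and 1% remaining.

I'll take the lower dose. The geometric mean is about 2 μM, which should leave 86% and 14%. Before testing the lots, I'll titrate both references from 0.01 to 100 μM, if soluble, at our fixed substrate concentrations, adjust the dose to those curves, and confirm in independent runs that the acceptance ranges don't overlap.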